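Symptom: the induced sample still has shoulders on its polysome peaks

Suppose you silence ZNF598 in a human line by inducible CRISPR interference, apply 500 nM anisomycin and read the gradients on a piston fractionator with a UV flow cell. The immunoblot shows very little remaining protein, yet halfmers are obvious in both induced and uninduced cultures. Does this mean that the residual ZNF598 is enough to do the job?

The usual response is to silence harder until the halfmers go, but anisomycin-treated human cells can keep them with no ZNF598 at all. They do not prove residual activity.

Run a verified knockout beside your cultures, each with and without anisomycin. Measure how far the drug lowers polysomes and raises 60S and 80S, because losing ZNF598 can blunt all three changes. Note halfmers separately, and use whichever changes distinguish uninduced cells from the knockout. If induced cells resemble the knockout on those measures, accept the silencing as functionally effective despite the shoulders.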